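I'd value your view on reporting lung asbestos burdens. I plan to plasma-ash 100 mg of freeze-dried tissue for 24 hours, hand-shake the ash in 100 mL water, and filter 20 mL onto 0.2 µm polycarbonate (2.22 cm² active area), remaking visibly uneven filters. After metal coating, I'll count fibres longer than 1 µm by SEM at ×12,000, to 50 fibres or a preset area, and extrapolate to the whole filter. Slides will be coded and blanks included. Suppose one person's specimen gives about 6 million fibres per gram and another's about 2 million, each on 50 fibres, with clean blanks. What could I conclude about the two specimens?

Each filter receives the equivalent of 20 mg of tissue, so your results correspond to about 120,000 and 40,000 fibres, or 540 and 180 per square millimetre. Reaching 50 means searching roughly 0.09 and 0.28 square millimetres, probably a thousand to several thousand fields. That is laborious, but it averages over many locations, and the fibres are far too sparse to overlap. Ash could obscure them, but there should be roughly a milligram or less per aliquot, much of it soluble, and it would have to hide two thirds of the fibres on just one filter to explain the gap.

The more serious question is scatter from mixing, aliquoting and uneven deposition. Fifty fibres gives about 14% counting error per specimen, and a 95% interval for the ratio of roughly 2 to 4.5. Adding a plausible 20–30% preparation error to each widens that to roughly 1.2 to 7.5 at worst. The extra error would need to approach 40% per specimen before a threefold difference became doubtful. That is unlikely when you take a fifth of a freshly shaken suspension, in which fine fibres settle over hours or longer, and reject uneven filters.

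You can reasonably conclude that the first specimen has the higher concentration of SEM-visible fibres longer than 1 µm, by roughly threefold. Report about 6 and 2 million per gram of dry tissue, labelling any Poisson intervals as counting error only. The result describes these specimens rather than whole lungs, and calling the fibres asbestos requires mineral identification.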